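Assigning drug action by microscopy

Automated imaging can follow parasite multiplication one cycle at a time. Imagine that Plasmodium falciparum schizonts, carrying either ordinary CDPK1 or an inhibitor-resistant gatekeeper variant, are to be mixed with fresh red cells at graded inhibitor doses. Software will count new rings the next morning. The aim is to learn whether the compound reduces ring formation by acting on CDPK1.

It is tempting to decide that equal ring losses in both lines place the drug's action elsewhere. Counting individual cells, however, inherits the difficulty of bulk growth assays, because it lies in the mutant itself. Altering the gatekeeper can cost CDPK1 about half its activity without slowing the parasites, which then respond to inhibitors as much as wild type or a little more.

Begin at the bench by measuring each purified enzyme's phosphorylation of a separate substrate, corrected for protein amount. Self-labeling is unsuitable because it can outlast nearly all substrate activity. Then image two independently made mutant clones beside wild type, so that clonal variation becomes visible. Reserve wells for an unrelated drug active over the same interval, which tests for broadly altered sensitivity, and measure CDPK1 inhibition in parallel treated cultures.

Assign the effect to CDPK1 when both clones keep forming rings at much higher doses of this compound alone. When the enzyme is weak and neither clone is protected, keep off-target action in contention and assay the compound against possible backup kinases, starting with PKG.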